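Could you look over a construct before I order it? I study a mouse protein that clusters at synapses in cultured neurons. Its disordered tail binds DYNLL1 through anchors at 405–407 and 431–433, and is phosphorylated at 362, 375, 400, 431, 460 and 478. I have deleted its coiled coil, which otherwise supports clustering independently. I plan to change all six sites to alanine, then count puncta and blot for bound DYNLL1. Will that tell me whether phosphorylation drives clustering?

Leave 400 and 431 unchanged in your main construct. Residue 431 is in an anchor, but 400 matters too, because DYNLL1 holds roughly eight residues, mostly extending upstream. Protect at least 400–409 and 426–435, and put alanines at 362, 375, 460 and 478.

Next, make three further constructs from the parent, changing 400 alone, 431 alone, and both. A mild defect at the first motif can add to one at the second. Without the coiled coil, that could abolish clustering while still leaving a DYNLL1 band, so your six-site mutant could fail for reasons unrelated to phosphate.

Quantify binding and puncta beside the parent and a mutant lacking both anchors, keeping the coiled-coil deletion throughout. Measure binding before and after kinase activation as well. If it does not change, direct damage is the likelier explanation for a mutant's defect. You can check with unphosphorylated wild-type and mutant fragments in vitro.

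If the four-site mutant clusters normally, those four sites are dispensable for clustering. That result says nothing about the remaining two.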